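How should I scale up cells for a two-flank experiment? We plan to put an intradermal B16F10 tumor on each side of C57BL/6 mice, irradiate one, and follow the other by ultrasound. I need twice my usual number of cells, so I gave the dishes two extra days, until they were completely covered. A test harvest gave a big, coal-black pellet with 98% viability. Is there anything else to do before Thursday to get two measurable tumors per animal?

**Best answer:** Move Thursday's session and start another vial. Coal black seems right for a melanoma, but the B16F10 cells that graft best spin down gray or white. On a full dish they darken and grow branching processes, and they then give smaller tumors or none. They have probably become more differentiated and slower to divide. Your 98% only shows that their membranes are intact. Ultrasound cannot make up for that, and your design loses an animal if either side fails.

Here is how to rebuild the batch:

1. Thaw into DMEM with 10% serum, and make the first split at 50–60% coverage.
2. Go through three to five passages without ever reaching 80%, roughly 6 × 10^6 cells on a 10 cm dish. Get your extra cells from extra dishes. Time their growth, because 1.5 × 10^6 can hit that ceiling in a day.
3. Look in the tube after each spin. If the pellet has gone black, start over whatever the viability. Darkened medium is another bad sign.
4. Harvest at 95% viability or better, hold on ice, and finish injecting within the hour.
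5. Choose mice seven to nine weeks old. Skip any with gray or black shaved skin, which tends to leak.
6. Deliver 2 × 10^5 live cells per site. Tug the skin, and if the bleb stays behind, you went too deep.
7. On day 4, look for tumors above 2 mm at over 90% of sites. Otherwise, revisit color, crowding, counts, viability and depth. Apply a prewritten exclusion for tumors below 2 mm before allocating radiation.

Allow for final diameters of roughly 5–15 mm in untreated animals on day 12. The color guidance rests on a single lab's experience, so with another medium or subline, check it against sparse cells and your own tumor measurements.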